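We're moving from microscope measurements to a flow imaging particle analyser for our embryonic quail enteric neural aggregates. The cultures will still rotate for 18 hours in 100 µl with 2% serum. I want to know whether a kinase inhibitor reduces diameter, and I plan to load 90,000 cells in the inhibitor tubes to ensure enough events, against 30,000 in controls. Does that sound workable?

Please load 30,000 cells in both groups, which is 0.3 million cells/ml. Size changes little between 0.17 and 0.5 million, but your proposed 0.9 million gives smaller, much more abundant aggregates by itself. The analyser would report that shrinkage even if the inhibitor did nothing. It might reflect clusters competing for cells or medium running down, and you needn't resolve that to avoid it. Draw both groups from one suspension, and rotate them at the same speed for the same time. To collect more events, set up more tubes.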